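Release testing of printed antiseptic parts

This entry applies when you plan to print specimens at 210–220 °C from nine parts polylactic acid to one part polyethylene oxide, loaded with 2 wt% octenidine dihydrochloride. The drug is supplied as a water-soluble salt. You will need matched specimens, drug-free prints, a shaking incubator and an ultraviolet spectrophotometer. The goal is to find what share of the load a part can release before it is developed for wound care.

1. Prepare 2 wt% Tween 20 by mixing 20 g of the surfactant into 980 g of water. This is the medium for releasable drug. These prints shed nearly their entire load into it within three days and almost nothing into water, so water alone badly understates the answer.
2. Choose a second medium that reflects the intended use, and leave surfactant out of it. Culture media take up only about a tenth of the load or less, so the Tween figure cannot stand in for exposure in culture.
3. Weigh each specimen and multiply by 0.02 to obtain its drug load. Shake specimens separately in 20 mL of Tween solution, use medium or water for 72 hours at 37 °C. Matching the conditions isolates the effect of the liquid.
4. Measure absorbance at 280 nm. Make standards in each medium and use drug-free prints as blanks, because the liquid and the plastic can contribute signal.
5. Work out concentration × volume / drug load. Include the drug in any earlier samples, or the fraction will be too low.
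6. Select the routine medium. Keep Tween when it alone releases well. Should water also release well, keep water because it is simpler.
7. Before claiming sink conditions, meaning enough liquid that solubility does not restrict release, heat some drug as processing would and measure its solubility in each medium at 37 °C. Require volume ≥ 3 × drug load / solubility. The supplier's value will not do, because five minutes at 220 °C leaves the drug only sparingly soluble in water.

A new student asks, "How far can I trust Tween, and what if hardly anything comes out in that either?"

Trust it for releasable drug from this blend. Whether it forecasts the dose to a wound remains unresolved. If release is low, extract the spent specimen and assay it. Missing drug points to loss, so review your processing. If the drug is still there, do step 7. Try more liquid first when the volume falls short, and turn your attention to the polymer when it is adequate.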